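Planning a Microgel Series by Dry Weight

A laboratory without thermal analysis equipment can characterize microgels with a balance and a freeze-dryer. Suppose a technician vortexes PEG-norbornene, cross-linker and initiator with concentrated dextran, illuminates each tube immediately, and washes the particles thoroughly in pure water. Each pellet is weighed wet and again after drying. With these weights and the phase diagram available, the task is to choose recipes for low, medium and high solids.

The variable to adjust is overall PEG concentration, P. Selecting three tie-lines with different PEG-rich endpoints may yield three nearly identical products. Endpoints apply at equilibrium, whereas vigorous agitation seems to partly homogenize the phases, and rapid curing preserves that condition. This holds however the solids are subsequently weighed.

Prepare calibration batches spanning at least a twofold range of P, within about 2.2–5.3 wt%. Use the diagram to ensure that each is securely biphasic, with the dextran-rich phase in excess. Standardize a brief interval before illumination, because prolonged standing increases solids and eventually destroys the yield.

Centrifuge all samples identically and calculate w = dry mass/wet mass. Residual dextran or salt counts as solids, so washing must be complete. Fit w = a + bP, retaining the intercept, and obtain each recipe from P = (target w − a)/b. Because pellets contain interstitial water, w understates the concentration within particles.

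Support for this relationship is limited. Verify locally that changing the tie-line at constant P leaves w little changed.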